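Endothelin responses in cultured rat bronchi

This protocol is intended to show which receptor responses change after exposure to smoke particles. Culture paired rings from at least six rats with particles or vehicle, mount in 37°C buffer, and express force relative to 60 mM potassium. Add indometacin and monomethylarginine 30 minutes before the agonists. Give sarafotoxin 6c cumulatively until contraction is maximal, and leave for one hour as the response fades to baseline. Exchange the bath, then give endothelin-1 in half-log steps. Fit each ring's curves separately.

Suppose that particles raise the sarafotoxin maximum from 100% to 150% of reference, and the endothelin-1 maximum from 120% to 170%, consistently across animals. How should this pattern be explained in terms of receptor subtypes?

Sarafotoxin 6c selectively activates ETB receptors, so its rise from 100% to 150% indicates stronger ETB-mediated contraction. Endothelin-1 activates both ETA and ETB, and because its maximum also rises by 50 percentage points, it is natural to ask whether ETB alone could explain both changes.

That would require ETB to be substantially functional during the second curve. Here, however, the rings have spent an hour in a maximally effective sarafotoxin concentration and have relaxed to baseline with the agonist still present, which indicates that ETB is desensitised. Sarafotoxin dissociates slowly, and internalised ETB receptors are largely degraded, so little responsiveness should return after a bath exchange. A small remnant would not account for a gain as large as that seen with the whole ETB population available. The endothelin-1 curve therefore essentially reports ETA.

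Expressing force relative to potassium allows for differences in muscle mass and general contractile capacity. Indometacin and monomethylarginine suppress prostanoid and nitric oxide production in both groups, making changes in those mediators an unlikely explanation. These are functional measurements, so the gains may arise from more receptors or from stronger coupling to contraction.

Particle exposure has enhanced contraction through both subtypes, with the ETB maximum rising by half and the ETA maximum by about 40% over their vehicle values.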